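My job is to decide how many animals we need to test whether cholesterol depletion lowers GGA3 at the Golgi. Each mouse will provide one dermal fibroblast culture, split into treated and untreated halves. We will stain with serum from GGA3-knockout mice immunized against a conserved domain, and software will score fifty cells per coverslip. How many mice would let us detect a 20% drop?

Baseline differences between mice are the obvious worry, but the split cultures let each animal be its own control. My calculation, though, assumes that brightness stands for one protein, when the antibody was made against something its relatives also carry. If those relatives greatly outnumber it, a little cross-binding can outweigh the true signal. Replication then only sharpens an estimate of the wrong quantity.

These fibroblasts are just such a case, rich in GGA1 and with little or no detectable GGA3. Since both sit at the trans-Golgi network, the images wouldn't warn me. A fall in GGA1 might be reported as a fall in GGA3, or steady GGA1 might hide a real one.

I can't argue from tolerance, because a GGA3 knockout can respond to immunization with antibodies that bind its own GGA1. Whether ours do so in fixed cells needs testing. Before ordering animals, I'll compare our cultures with brain on blots for every GGA, then stain wild-type, GGA3-null and GGA1-null cells in one batch. Genuine signal should vanish without GGA3. If the protein is undetectable, we need different cells, such as human fibroblasts. I'll calculate the sample size from a pilot in whichever cells pass both tests.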